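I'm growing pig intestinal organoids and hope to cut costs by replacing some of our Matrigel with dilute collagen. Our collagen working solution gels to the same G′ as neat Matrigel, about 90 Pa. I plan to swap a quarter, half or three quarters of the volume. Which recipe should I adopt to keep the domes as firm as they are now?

Measure G′ for each mixture before choosing, using triplicates set for 30 minutes at 37 °C and read at 1 Hz and 1% strain. Matched ingredients can give softer blends, because each dilutes the other and collagen fibrils lose connections, outweighing any reinforcement. Expect your recipes with 50% and 75% Matrigel to be softer than either pure gel. The one with 25% Matrigel is likeliest to stay firm. Evidence for that boundary is narrow, so let your own readings decide, then confirm that the organoids still grow.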